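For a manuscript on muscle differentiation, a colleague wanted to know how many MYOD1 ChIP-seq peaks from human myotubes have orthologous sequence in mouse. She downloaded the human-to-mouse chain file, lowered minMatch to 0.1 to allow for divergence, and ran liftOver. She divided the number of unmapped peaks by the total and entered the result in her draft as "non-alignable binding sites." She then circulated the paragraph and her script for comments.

The threshold is appropriate, but the label claims more than the script shows. An entry marked "Deleted" is merely absent from those chains. Aligners differ in how they anchor and filter matches, and a second one can place many such peaks without having a higher success rate overall.

She should keep this run and also submit the entire peak set to Ensembl EPO or another multispecies alignment not derived from her chains, converting assemblies as needed. A peak passes there if any of its bases pairs with a mouse base. With A liftOver successes, B multispecies successes, C shared successes, and N peaks, the figure to report is 1 − (A + B − C)/N, the fraction that neither source aligns.

Her present number could be around twice that figure. She cannot just divide by two, however, because the ratio has little validation. She should also verify that shared placements coincide and that some rescued peaks have the expected flanking genes.

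If she cannot add the second source, the draft should say "not mapped by liftOver" and acknowledge that this probably overestimates non-alignable sequence.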